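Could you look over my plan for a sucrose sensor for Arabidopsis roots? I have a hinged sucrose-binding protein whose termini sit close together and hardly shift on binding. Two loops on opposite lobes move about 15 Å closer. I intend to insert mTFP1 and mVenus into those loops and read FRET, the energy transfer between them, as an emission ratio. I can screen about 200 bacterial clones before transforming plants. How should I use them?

Give half the clones to your insertions and half to fusions at the two termini, using the same fluorophore pairs. Distance alone cannot select the sites, because FRET also depends on orientation. In ParM, a hinged ADP-binding protein, terminal fusion produces a working sensor of modest signal, and more bacterial screening candidates than insertion into loops that close by about 20 Å. If your protein is similar, your plan would overlook a usable sensor.

Read desalted lysates with and without sucrose at fixed pH. Keep clones whose two emission peaks reproducibly move in opposite directions. Purify the best and retest them beside a nonbinding mutant, fixing the assay if that mutant responds. Try linkers of three, five and seven residues on the winners, and recalibrate in roots.

**How much can I count on the end fusions, and what if they do nothing?**

Their advantage is not established beyond ParM, which is why you screen both. If only insertions respond, pursue them. If neither design responds, check sucrose binding and move to new sites.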